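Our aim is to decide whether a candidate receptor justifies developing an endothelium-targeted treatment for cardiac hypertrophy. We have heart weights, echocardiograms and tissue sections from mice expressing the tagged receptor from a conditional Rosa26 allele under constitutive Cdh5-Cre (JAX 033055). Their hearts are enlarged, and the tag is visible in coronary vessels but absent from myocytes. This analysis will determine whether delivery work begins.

The decision will await replication with Tie2-Cre, which spares dorsal root ganglion neurons. Our current driver is expected to recombine nearly all nodose and lumbar dorsal root neurons, probably during embryonic development, so cardiac sensory input could explain the enlargement. Negative myocytes or sympathetic stellate neurons would not exclude this. Since evidence across alleles is thin, we will count tagged NeuN-positive cells in nodose and dorsal root ganglia from both crosses and confirm endothelial receptor activity. If hypertrophy occurs only alongside neuronal recombination, we will consider neurons implicated and postpone delivery work.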